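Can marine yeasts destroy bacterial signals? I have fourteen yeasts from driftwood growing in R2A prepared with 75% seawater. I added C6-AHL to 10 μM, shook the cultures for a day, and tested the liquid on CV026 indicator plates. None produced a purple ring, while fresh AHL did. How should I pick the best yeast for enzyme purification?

The seawater R2A is what catches my eye. That medium can abolish the CV026 response without any organism in it, so you may have no active yeasts at all. Keep growing them in it, but spin them down, remove the medium completely, and resuspend in phosphate-buffered saline plus 10 μM C6-AHL. After overnight shaking at 30°C, plate the supernatants beside a yeast-free tube treated identically. If that control is clearly purple, pursue the yeasts whose rings shrink. Bear in mind that enzymes already secreted leave with the medium, so you could miss some producers.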